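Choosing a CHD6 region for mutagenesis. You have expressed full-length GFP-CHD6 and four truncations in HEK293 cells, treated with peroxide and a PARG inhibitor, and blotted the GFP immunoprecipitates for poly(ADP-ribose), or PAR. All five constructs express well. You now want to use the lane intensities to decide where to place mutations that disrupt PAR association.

Do not rank the lanes until you know that each construct had PAR available. Excess CHD6 strongly suppresses PAR induction, and blocking PARG cannot save polymer that never formed. Truncations may suppress it unequally, so your map could reflect PAR supply.

Blot total PAR for every construct and GFP alone after one hour in 5 µM PARG inhibitor, with and without 1 mM peroxide. If any construct collapses induction, move the whole series to supplied polymer:

1. Lyse untreated cells with protease, PARP and PARG inhibitors.
2. Coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR or free biotin for 30 minutes at 4°C.
3. Quench with 80 µM biotin for 15 minutes and wash twice.
4. Rotate 2 mg of extract with 5 µL of packed beads for two hours at 4°C.
5. Wash, elute in hot SDS buffer, and blot inputs and eluates for GFP.

Include GFP-CHD4, which must bind only the PAR beads, and GFP, which must bind neither. Choose regions by recovery relative to input, remembering that a required region could contact a bridging protein.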